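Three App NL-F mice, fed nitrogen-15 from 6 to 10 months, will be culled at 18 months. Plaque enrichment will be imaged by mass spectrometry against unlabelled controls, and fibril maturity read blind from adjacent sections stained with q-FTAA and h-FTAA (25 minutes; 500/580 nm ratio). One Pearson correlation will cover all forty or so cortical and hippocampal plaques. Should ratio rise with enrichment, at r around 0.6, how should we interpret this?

Both measurements rely on particular properties of the material. Isotope dating needs deposits that retain their peptide and form at a known stage of labelling. App NL-F plaques are long-lived and begin appearing at around nine months, near the end of the pulse, so higher enrichment should mark earlier deposition. Few, if any, should predate the label. The dye pair was developed for amyloid in tissue such as transgenic mouse brain, where q-FTAA favours compact, mature fibrils and h-FTAA also stains looser assemblies. These plaques are suitable material, and a higher 500/580 nm ratio indicates more mature packing.

Pooling could create a correlation if one mouse both incorporated more label and stained bluer. To explain an r of 0.6, however, those offsets would have to be large relative to the variation among plaques and also point in the same direction. The mice share genotype, age and feeding schedule, and the ratio cancels much of the variation in brightness. Plaques formed months apart, by contrast, should differ severalfold in enrichment. Animal offsets are therefore unlikely to dominate, which can be confirmed by centring the values within each mouse.

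Region could also contribute, since cortex tends to deposit before hippocampus. That mostly supplies a real spread of ages, and a separate regional effect on packing would become a concern only if the trend vanished within regions. Adjacent sections also sample slightly different levels of each plaque, but this should mainly add scatter and weaken the correlation.

The reasonable interpretation is that earlier-formed plaques contain more mature, compact fibrils, consistent with structural maturation over time. Enrichment accounts for about 36% of the variance in ratio, making age a substantial but partial predictor. The result describes an association among plaques in three mice, with maturation inferred from a single endpoint.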